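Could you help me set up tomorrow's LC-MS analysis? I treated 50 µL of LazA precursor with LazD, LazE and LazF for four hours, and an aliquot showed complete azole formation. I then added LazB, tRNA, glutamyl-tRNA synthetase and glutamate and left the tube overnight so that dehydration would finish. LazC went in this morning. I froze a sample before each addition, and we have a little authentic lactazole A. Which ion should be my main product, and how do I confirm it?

Expect Dha4-lactazole at m/z 692.20 (2+). It is 18 Da lighter than lactazole A, so a search for the native ion alone would find only a minor product.

What decides this is that LazC was absent overnight. Finished azoles do not protect the remaining serines. Given time, the dehydratase converts all five, including Ser4, which normally survives. Had you added LazB and LazC together after the azoles, I would expect a product 18 Da too heavy, with one normally dehydrated serine intact. Ring closure probably competes with the slow dehydrations, although that is an inference from endpoint measurements.

1. Run the sample frozen just before LazC first, because it tests the prediction directly. Allow 20.026 Da for each azole and 18.011 Da for each dehydration. Relative to your azole-only sample, expect a loss of about 90 Da. The native pattern would give 72 Da.
2. Calculate the neutral macrocycle mass as that intermediate's mass minus the released leader amide minus 18.011 Da.
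3. In the final sample, extract m/z 692.20, 701.20 and 710.21 with windows of about 0.1. These are the doubly charged light, native and heavy products.
4. Extract the leader amide as evidence of cyclization. Also inspect about ±100 m/z around the 4+ precursor for stalled linear peptides.
5. Fragment the main product to locate the extra dehydration. Call a peak native only if its retention time and fragments match your standard.

If you want lactazole A itself, set up a fresh tube with every enzyme present from the beginning. Use 1–2 µM of each enzyme and 10 µM compatible glutamyl tRNA, with its synthetase, glutamate and Mg-ATP, overnight at 25 °C. Nearly all of the macrocycle should then be native, which you can verify with the same three traces.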